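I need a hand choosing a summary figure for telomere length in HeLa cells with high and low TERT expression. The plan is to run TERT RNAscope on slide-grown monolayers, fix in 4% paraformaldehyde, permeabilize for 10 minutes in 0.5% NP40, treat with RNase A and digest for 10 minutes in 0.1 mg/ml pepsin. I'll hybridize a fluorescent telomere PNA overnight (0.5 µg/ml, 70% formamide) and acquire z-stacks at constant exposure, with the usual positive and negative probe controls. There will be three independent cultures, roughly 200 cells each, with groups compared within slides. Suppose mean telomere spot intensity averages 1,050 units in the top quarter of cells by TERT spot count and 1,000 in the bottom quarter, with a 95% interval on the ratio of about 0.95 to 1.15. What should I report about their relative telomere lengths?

I'll start with what makes a spot bright: the number of PNA molecules bound, which depends on both repeat number and accessibility. If length were unrelated to TERT count and access were similar, I'd expect a ratio near one, as seen here.

Could access be distorting that? A well-permeabilized cell might show both more TERT spots and brighter telomeres. That would push the ratio upwards and might contribute to the 5% excess, but that excess is already compatible with no difference. To hide a real advantage of, say, 30%, high-TERT cells would need about 20% poorer PNA binding despite showing more RNA signal. That seems unlikely in a pepsin-treated monolayer hybridized overnight with a small, uncharged probe. Comparing within slides removes most processing variation, and random differences largely average out over roughly 150 cells per group.

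I also wonder what the TERT ranking captures. Transcript counts fluctuate over hours and vary with cell size and cycle stage, while telomere length reflects many divisions. Similar lengths are therefore quite plausible within one HeLa population. This limits the conclusion to current TERT RNA counts, without implying that telomerase has no effect on length.

I'd report a high-to-low TERT intensity ratio of 1.05, with a 95% interval of 0.95 to 1.15, and say that there was no detectable difference in mean telomere length as estimated by quantitative FISH. The data are compatible with telomeres about 5% shorter to 15% longer in the high-TERT group, so they argue against a large difference while allowing a modest one. For the figure, I'd show the paired group means for each culture beside the overall ratio and its interval, with a reference line at one.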